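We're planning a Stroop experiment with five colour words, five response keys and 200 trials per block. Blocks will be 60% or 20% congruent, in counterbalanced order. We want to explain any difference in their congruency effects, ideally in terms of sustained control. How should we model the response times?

Start with what else your manipulation moves, because a score with two inputs can credit one for the other's work. Merged land cover scores, for example, reflect map agreement as well as vegetation, so species in badly mapped areas can seem to avoid most habitats.

Your 60% block gives congruent trials more repeats of a word's last response. That speeds them, which could pass for control.

A word retrieves that response even several trials later, so previous-trial covariates aren't enough. Retrieval can explain the entire difference, although labs report mixed results, so test it. Before exclusions, find each word's latest occurrence within participant and block, and code response match as ±0.5. Drop first appearances, then fit a multilevel congruency-by-block model with and without match. If the interaction vanishes, retrieval suffices.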